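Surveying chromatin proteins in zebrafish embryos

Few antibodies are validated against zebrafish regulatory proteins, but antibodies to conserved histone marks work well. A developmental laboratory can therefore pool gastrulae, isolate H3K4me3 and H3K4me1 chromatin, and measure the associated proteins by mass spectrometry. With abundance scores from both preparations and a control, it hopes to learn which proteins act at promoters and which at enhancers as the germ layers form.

Flag the orthologs of all PRC1 and PRC2 subunits as unreliable before sorting proteins by their higher score. Each score pools every fragment the protein occupies, and Polycomb extends well around quiet promoters, where both marks may be sparse. Anticipate H3K4me3/H3K4me1 ratios near one, with PRC2 liable to fall just into the enhancer class, however consistent the clutches. Report such calls as possible binding around repressed promoters. This expectation is borrowed from mouse stem cells, so verify it in stage-matched ChIP-seq by examining both marks throughout Polycomb domains and their flanks.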